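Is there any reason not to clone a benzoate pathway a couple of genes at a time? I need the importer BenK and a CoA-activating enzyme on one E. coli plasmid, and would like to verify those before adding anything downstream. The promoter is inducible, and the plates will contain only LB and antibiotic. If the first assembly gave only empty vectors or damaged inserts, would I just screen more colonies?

Include the downstream enzymes that consume benzoyl-CoA from the beginning. In E. coli on rich medium with no benzoate added, BenK plus a CoA ligase or a CoA-transferase gives no correct clones. Each gene is clonable by itself, and so is the bigger construct with a consumer. You could therefore spend weeks screening for a stepping stone you never needed.

The likeliest explanation is that a little expression and a little benzoate from the medium produce dead-end benzoyl-CoA, which depletes free CoA. Here is how I would proceed.

1. Go through your maps, including temporary constructs, and flag any with import and activation but no consumption. Plain LB is no guarantee of inactivity, as promoters often leak and yeast extract has an undefined composition.

2. Redraw the flagged plasmids with a consumer on the same backbone. The thiolase and dehydrogenase encoded by Geobacter metallireducens bbsABCD are a workable choice, even if you also plan to carry them on a second plasmid. A plant biphenyl synthase seems to work as well.

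3. If you have already started on the pair and it keeps failing, switch to the larger design. The behaviour is known from one E. coli cloning system, so in a different one you can check the benefit by assembling both versions at once. Keep the vector, competent cells and uninduced rich medium the same, and compare the number of sequence-correct clones divided by the number examined.

4. Verify that your clones do both jobs, since toxicity enriches for inactivating mutations. Measure thioester formation for activation. For uptake, grow them with and without benzoate beside a control with no transporter, and look for a greater slowdown. With BenK alone, expect 10 mM benzoate in LB to cut growth rate to about a third, with little effect on the control.

Use single-gene plasmids for any early testing, and make your first combined plasmid the one with the consumer.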